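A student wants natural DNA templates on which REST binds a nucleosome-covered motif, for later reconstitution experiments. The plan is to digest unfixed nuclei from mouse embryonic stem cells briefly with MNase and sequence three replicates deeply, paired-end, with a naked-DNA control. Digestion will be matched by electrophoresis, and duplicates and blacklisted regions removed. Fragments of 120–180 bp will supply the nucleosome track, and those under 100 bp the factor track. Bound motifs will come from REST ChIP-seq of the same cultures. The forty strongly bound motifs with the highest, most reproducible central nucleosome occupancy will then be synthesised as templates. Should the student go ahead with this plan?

MNase is there to remove linker DNA, but it leaves behind whatever is shielded from it, regardless of the protein responsible. What else could protect 120–180 bp at a strongly bound REST motif? REST is large, binds a long motif and recruits bulky SIN3 and CoREST complexes. After brief digestion, that assembly and its incompletely trimmed flanks could yield nucleosome-sized fragments containing no histones, although results on this differ between labs. The size cut would assign them to the nucleosome track.

Do the controls catch this? Naked DNA reveals sequence preference, but contains no REST. Matched digestion limits variation between samples, and filtering removes amplification and mapping artefacts. Protection by a REST complex would survive all of these and reproduce well. The short-fragment track cannot settle it, since one complex could give both short and long products.

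The ranking makes the risk worse. Strongly bound REST sites generally have a depleted centre between positioned nucleosomes, so choosing the forty with the highest central signal could concentrate precisely the misleading cases.

What about leaving the nuclei unfixed? That avoids crosslinking neighbours together, but allows REST to dissociate during handling. Moreover, ChIP-seq and MNase average over different cells, even within one culture. A motif could carry REST in some and a nucleosome in others, without ever carrying both.

Would reconstitution expose the mistake cheaply? Most DNA of this length will assemble into nucleosomes, so the templates would look satisfactory, and a later failure of REST to bind would be hard to interpret.

The student should therefore keep the mapping but withhold synthesis until one further test is done: immunoprecipitate REST from lightly crosslinked chromatin digested to mononucleosomes, re-precipitate for H3 alongside an IgG control, and sequence the fragments. Sites with enriched nucleosome-length fragments carrying the motif well inside them should go forward, even if there are fewer than forty. Those with H3 fragments only on the flanks should be dropped. If none passes, the student should not order these templates as examples of REST binding a nucleosome.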